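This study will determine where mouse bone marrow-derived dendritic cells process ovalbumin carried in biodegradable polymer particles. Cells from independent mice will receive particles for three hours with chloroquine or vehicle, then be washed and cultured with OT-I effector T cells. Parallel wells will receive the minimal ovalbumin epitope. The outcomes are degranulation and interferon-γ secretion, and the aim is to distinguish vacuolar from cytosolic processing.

A T cell response depends on both peptide supply and available MHC-I. In human monocyte-derived dendritic cells, three hours of 25 µM chloroquine can reduce HLA-A2 without disturbing the minimal-epitope control. The evidence is sparse, so we will check mouse cells directly.

**Primary check.** H-2Kb will be stained under every assay condition. Retention will be calculated per mouse as background-subtracted fluorescence with inhibitor divided by that with vehicle. Control peptide will be titrated to match the particle response, because excess peptide may conceal losses.

**Interpretation.** Where retention is reduced or unmeasured, inhibition will be reported as drug sensitivity, with processing and MHC-I availability unresolved. Agreement between mice will not alter this rule.

**Route assignment.** Epoxomicin (0.25 µM), MG132 (10 µM) and cathepsin S inhibitor (5 µM) will count only where H-2Kb and viability are preserved. Inhibition by both proteasome drugs will prompt a cytosolic export assay.

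**Stratification.** Cultures with and without 100 ng/ml LPS, given together with particles, will receive separate assignments, because TLR4 signalling may introduce proteasome dependence.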